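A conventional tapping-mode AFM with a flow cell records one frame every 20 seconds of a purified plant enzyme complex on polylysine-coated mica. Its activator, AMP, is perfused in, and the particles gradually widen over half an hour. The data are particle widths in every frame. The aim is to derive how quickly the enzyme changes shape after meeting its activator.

Observed delay is roughly delivery time plus 1/k, where k is the rearrangement rate. If moving subunits must break surface contacts, adding a barrier E, then k = k_free × exp(−E/RT). Polylysine may also capture AMP. Fitting these widths could therefore measure the coating's influence.

These mechanisms are unproven, so test by reducing attachment. Soak uncoated mica in 1 M KCl for 30 minutes, rinse, adsorb the enzyme and repeat the same perfusion. Looser particles wander, so locate, align and average about ten at each time after AMP arrives. Random noise falls about threefold, restoring detail without restraint.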